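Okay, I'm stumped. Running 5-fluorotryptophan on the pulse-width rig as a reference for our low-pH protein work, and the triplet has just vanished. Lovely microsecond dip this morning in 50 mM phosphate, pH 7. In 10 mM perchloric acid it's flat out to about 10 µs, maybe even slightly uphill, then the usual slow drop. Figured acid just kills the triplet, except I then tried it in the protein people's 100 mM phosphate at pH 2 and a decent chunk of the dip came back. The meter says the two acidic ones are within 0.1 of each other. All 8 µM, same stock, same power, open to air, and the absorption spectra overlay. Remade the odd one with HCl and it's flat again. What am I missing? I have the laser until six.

The missing variable is probably phosphate acting as a proton transfer partner. Your acidic samples match in pH, but the buffer also offers tens of millimolar each of phosphoric acid and dihydrogen phosphate, which can exchange protons with your dye far faster than your dip develops. Perchlorate and chloride can't, and their agreement argues against a bad bottle.

The uphill stretch suggests that the triplet is there but masked. In unbuffered acid, ordinary tryptophan brightens over about 0.5 to 10 µs, probably because excitation lowers its carboxyl pKa, turning dim cations into brighter zwitterions. That cancels the dip until buffer speeds the return to equilibrium. The fluoro analogue may well do the same, but needs its own buffer series. Alternatively, acid really does shorten the triplet, and the dip in phosphate is another dark state, such as a radical. Ionic strength or something extra in the borrowed buffer comes next. Matching absorption spectra can't separate these, since they only report on the ground state.

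First make your own phosphate at 0, 10, 30 and 100 mM, all at pH 2, plus 10 mM HCl with 50 mM NaCl to roughly match ionic strength. Mixing the two end samples, each with 8 µM dye, saves time. Run them at your highest power and check that the shape stops changing, since a residual rise can hide within a dip. A dip that grows with phosphate but not salt supports proton transfer. If salt works too, it's ionic strength, and if only their buffer works, ask what's in it.

Next, purge the HCl and 100 mM phosphate samples with argon or nitrogen for 15 minutes. A dip that deepens and slows supports a triplet, though no change is inconclusive if acid quenching outruns oxygen. While they purge, run the HCl sample in air at half and double power, which may unbalance a cancellation, then at a tenfold lower duty cycle, which should shrink any rise from accumulated photoproduct. Save twenty minutes for blanks and a repeat of pH 7, and keep the raw counts, since normalising hides phosphate quenching of the fluorescence.

If time runs short, do just the phosphate series and salt control. Whatever the mechanism, run your reference in exactly the protein's buffer, and hold off calling that dip a triplet until it responds to oxygen.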